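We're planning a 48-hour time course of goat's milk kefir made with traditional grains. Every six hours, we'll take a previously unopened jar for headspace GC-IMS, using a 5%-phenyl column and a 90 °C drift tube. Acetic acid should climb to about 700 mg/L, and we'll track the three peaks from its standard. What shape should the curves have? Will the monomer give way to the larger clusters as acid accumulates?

Repeated opening would normally raise fears of lost volatiles, but you have a fresh jar for each point. What needs examining is the assumption that several matching signals must have one source. Different components of a mixture can each supply part of a pattern, so that the whole looks convincing even when the supposed source contributes nothing.

Your grains' yeasts can make ethyl acetate, a possible match for two of those peaks, and their bacteria can make diacetyl, a possible match for the remaining one. The acid may stay below detection right up to 700 mg/L. In that case, two curves would follow the ester while the third went its own way. You could mistake that divergence for a shift between acid clusters, and publish the timing of aroma formation as acid kinetics.

The evidence is limited and differs between labs, with some resolving all three compounds, so your own checks must decide which curves to expect. Before calling anything a monomer, dimer or trimer, record separate standards of acetic acid, ethyl acetate and diacetyl. Add ethanol, which can tail for 100 seconds or more. Next, compare a late kefir with a low-yeast goat's milk ferment holding equal or greater assayed acid. If that lacks the peaks, draw your acid curve from a separate assay.

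If diacetyl shares an acid peak, try a polar column or raise the drift tube to around 120 °C. Heat may improve separation without improving sensitivity, so repeat both the standards and the comparison at the new setting.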